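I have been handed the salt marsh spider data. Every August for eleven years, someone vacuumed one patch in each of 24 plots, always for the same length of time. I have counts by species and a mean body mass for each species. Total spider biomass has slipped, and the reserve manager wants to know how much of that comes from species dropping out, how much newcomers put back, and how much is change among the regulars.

Two catches on the same afternoon would already disagree about rare spiders, so I need a figure for chance turnover. Could I shuffle individuals between years, keeping the totals? No, because the shuffled catches would inherit any general decline, and I would subtract it away.

The baseline must come from inside each catch. From N spiders, I'll randomly put k into half A and the rest into B, drawing k from Poisson(N/2) until neither is empty. Comparing halves in both directions gives my lag-zero values: loss (minus the biomass of species only in the first), gain (biomass of those only in the second) and change in shared species.

Across years I must keep those halves, A against A and B against B, since whole catches miss fewer species. Then I'll regress each component on lag, zero included, with random effects for plot and both years. I'll take medians and 95% ranges from 1,000 subsets that never reuse a plot-year.

Evidence that halves mimic field replicates is thin, and spiders can cluster. I'll request some duplicate patches next August to check.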